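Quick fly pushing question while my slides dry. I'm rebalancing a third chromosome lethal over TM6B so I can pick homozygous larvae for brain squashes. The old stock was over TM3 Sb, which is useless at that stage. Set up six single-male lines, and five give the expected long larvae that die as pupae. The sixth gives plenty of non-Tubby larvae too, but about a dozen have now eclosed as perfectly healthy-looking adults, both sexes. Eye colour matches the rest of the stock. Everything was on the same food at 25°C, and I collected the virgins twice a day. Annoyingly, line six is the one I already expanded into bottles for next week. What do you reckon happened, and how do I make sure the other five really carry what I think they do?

My bet is that line six picked up a third chromosome without the lethal, through a misidentified founder, a non-virgin female or a stray fly. A dozen healthy adults in just one line makes escapers unlikely. Check their shoulder and back bristles:

- If they are neither Humeral nor Stubble, a viable chromosome has probably got in, or the founder's chromosome had already lost the lethal.
- If they are Stubble, TM3 came through the cross, and your long larvae include heterozygotes.
- If they are Humeral, they carry TM6B, so Tubby has been misread or lost.

Either way, I wouldn't squash from those bottles. Expand two good lines now, flipping every two days. Wandering larvae take five to six days at 25°C, so you may still make next week, and their existing vials can cover any gap.

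The other five sound right. To confirm, cross males from each to virgins carrying a balanced deficiency or independent allele, and score about 100 adults per cross. Balancer-free adults should be absent, or show the known mutant phenotype. Include line six's healthy males, which should give viable balancer-free offspring.

Failing that, sequence the lesion from non-Tubby larvae and look for the expected brain phenotype. Crossing back to the TM3 stock only proves that they share a lethal, but keep that stock until you have your answer.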